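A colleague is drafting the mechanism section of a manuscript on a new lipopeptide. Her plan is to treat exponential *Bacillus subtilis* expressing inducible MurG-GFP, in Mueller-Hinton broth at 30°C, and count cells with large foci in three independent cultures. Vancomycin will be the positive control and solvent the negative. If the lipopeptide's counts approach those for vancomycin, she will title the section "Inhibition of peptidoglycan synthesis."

The counts cannot support that title, however well they replicate. Valinomycin, a depolarizing ionophore, also gives large MurG foci, yet MreB keeps moving in those cells. A compound acting like it would pass her test.

The essential addition is a GFP-MreB strain. She should treat at an OD600 of 0.3, with a dose that lowers growth by 50–70% without lysis. At 10 and 30 minutes, she should overlay two exposures separated by 30 seconds. Only unclustered, membrane-bound MreB counts, since ionophores can clump or detach it. Vancomycin will show what arrest looks like. Valinomycin will show continued movement, and needs 300 mM KCl with a matching untreated culture.

She should also measure depolarization with 1 µM DiSC3(5) in 1% DMSO and with GFP-MinD, as MinD alone reacts to some drugs that leave the potential intact. A positive result would not exclude wall inhibition, since nisin does both.

I recommend keeping the MurG counts as a description, and using her title only if the lipopeptide halts MreB.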